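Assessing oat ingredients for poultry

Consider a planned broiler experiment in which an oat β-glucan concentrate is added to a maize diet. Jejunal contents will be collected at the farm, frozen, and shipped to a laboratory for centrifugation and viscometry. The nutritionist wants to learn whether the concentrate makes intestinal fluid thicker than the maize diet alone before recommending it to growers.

A single measurement after thawing may give false reassurance. In twice-thawed ileal digesta from pigs fed about 6% β-glucan as barley extract, supernatant viscosity lies close to the control. Heat both, and the extract sample becomes several to almost a hundred times as viscous as its counterpart. Whether oat products in broilers behave likewise remains open, so paired readings are the starting point.

Spin the contents at 12,000 × g for 10 minutes and measure the supernatant at 20°C and 129 s⁻¹. Hold it at 80°C for 10 minutes, cool, and repeat the measurement. Treat the maize controls identically, because heat can thicken them too, and judge heated oat samples against heated maize samples. Report the values from both stages.

A large heated value does not itself demonstrate thick contents in the bird. Divide a few fresh samples from each diet, assay one half at once and the other after frozen shipment, and read each before and after heating. Base advice about gut viscosity on a stored reading only where it agrees with the fresh, unheated value, and otherwise measure fresh contents.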